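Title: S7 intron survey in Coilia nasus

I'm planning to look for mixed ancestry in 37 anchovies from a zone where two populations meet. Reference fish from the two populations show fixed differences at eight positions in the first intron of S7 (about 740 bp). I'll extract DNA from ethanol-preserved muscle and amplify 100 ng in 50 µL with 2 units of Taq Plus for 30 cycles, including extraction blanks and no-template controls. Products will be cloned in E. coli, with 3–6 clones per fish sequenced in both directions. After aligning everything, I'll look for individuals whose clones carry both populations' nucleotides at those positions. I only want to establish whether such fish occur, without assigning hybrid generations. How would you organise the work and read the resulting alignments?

Let's start with what cloning assumes: a single-copy locus in a diploid, giving at most two alleles per fish. Co-amplified paralogues could mimic mixed ancestry, but they should also make our reference fish look mixed. Their clean, fixed differences argue against that.

Next we have Taq errors, which cloning preserves. At roughly one error per thousand bases after PCR, many clones will carry a stray change. But we need particular bases at eight predefined sites. One might occasionally flip, whereas several flipping together is vanishingly unlikely. PCR recombination can also shuffle sites, but only if both types were already present, so it doesn't undermine our question.

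So we can proceed as planned. We keep each fish's clones separate, check the blanks, and tabulate the eight sites per clone, ignoring singleton changes elsewhere. A fish yielding both population haplotypes, or mosaics with several sites from each, supports mixed ancestry. We confirm any call resting on one site with a fresh PCR. We favour six clones, since balanced sampling misses one allele 25% of the time with three, but about 3% with six. Positives establish that such fish occur, while fish showing one type could still have mixed ancestry elsewhere in the genome.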